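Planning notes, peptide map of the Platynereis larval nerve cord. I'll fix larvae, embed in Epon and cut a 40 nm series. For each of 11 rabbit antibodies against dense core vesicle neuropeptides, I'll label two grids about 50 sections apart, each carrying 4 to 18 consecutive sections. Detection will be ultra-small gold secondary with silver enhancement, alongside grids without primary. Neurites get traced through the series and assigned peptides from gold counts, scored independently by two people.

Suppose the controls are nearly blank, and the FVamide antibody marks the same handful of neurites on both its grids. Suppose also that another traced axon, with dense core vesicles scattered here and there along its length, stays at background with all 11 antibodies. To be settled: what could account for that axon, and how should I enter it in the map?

Labelling a few sections works best when the antigen is spread throughout a cell, or when vesicles are packed as densely as in a secretory cell or terminal, so that any slice is representative. An axon with scattered vesicles lacks that property. Each grid samples only 0.16 to 0.72 µm of its length, and the two grids lie about 2 µm apart, so both can fall in one empty stretch. On Epon, moreover, antibodies reach essentially only vesicles exposed at the section surface.

This gap is large enough to matter. At an illustrative one vesicle per micrometre, randomly placed, two grids would contain none roughly 25 to 70% of the time, and clustering would make that worse. Each antibody gets different sections, so only the two grids carrying the relevant antibody count. Eleven negatives are not eleven tests of the same peptide.

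The axon could also contain a peptide outside the panel, a monoamine, or an epitope damaged by fixation and embedding. The reproducible FVamide labelling and blank controls support those positive assignments, but do not establish sensitivity in a sparsely filled axon or for the other ten antibodies.

The axon should be entered as "dense core vesicles present, peptide unassigned", not as non-peptidergic or negative for all 11. It could well contain a panel peptide, including FVamide. For each antibody, record whether its sections actually cut vesicles in this axon. If none were cut, enter "not sampled". If several were cut and unlabelled while other neurites labelled, enter "not detected". Labelling spare sections through a vesicle-rich varicosity or the soma is the best way to resolve it.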